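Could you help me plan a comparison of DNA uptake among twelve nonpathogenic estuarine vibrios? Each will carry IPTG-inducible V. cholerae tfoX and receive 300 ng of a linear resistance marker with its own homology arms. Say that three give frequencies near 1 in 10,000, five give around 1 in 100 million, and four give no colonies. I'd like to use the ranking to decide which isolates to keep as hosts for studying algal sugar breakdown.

Hold on to the five weak isolates. Your ranking measures their response to tfoX alone, which can understate their capacity. QstR is also required, and where it is limiting, co-expressing it can raise transformation more than a hundredfold. Evidence for a gain that size comes from a single strain, so test each of the five.

1. Prepare versions carrying inducible tfoX and inducible tfoX-qstR, for example on pCS32.
2. Induce independent cultures at 30°C, starting with 100 μM IPTG.
3. Transform in 28 g/liter Instant Ocean with your 300 ng of donor. Include no-DNA tubes and one of your strong isolates.
4. Divide resistant colonies by viable cells, recording zeros as below detection.

Your top three need only tfoX. Don't expect qstR to rescue the four blanks. If one of those is valuable, measure its competence transcripts with and without induction. For the five weak isolates, keep co-expression wherever it gives a large gain, then choose your hosts by the best frequency each reaches, noting which plasmid it took.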